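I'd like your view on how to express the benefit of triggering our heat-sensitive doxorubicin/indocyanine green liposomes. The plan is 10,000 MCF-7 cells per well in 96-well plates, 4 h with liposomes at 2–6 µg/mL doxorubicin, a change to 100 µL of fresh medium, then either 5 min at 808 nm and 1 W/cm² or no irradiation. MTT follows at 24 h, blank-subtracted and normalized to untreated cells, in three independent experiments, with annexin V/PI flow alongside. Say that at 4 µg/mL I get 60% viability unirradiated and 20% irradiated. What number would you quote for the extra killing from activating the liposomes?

Viability falls from 60% to 20%, an absolute difference of 40 percentage points. Relative to the unirradiated liposome group, survival is 20/60, or one third, so irradiation removes two thirds of the remaining viable signal.

Crediting that to the liposomes assumes that the laser does little by itself. Cells, water and doxorubicin all absorb weakly at 808 nm. A well of about 0.32 cm² receives roughly 100 J in five minutes, but 3 mm of medium absorbs under 1% of it. That gives a rough temperature rise of 1–2 °C before heat loss, with perhaps a little more from the plate. Direct injury or substantial sensitisation to doxorubicin would generally require sustained temperatures above about 41 °C, and here the effect would have to eliminate two thirds of the surviving cells to explain the result. That is unlikely. Laser-only and free-doxorubicin-plus-laser wells would document the point, but should barely alter the number.

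A separate question is how activation kills. The medium change removes free liposomes, so the light acts mainly on cell-associated material. Indocyanine green can cause local heating and photochemical damage as well as drug release, and its own contribution could be substantial. All of these count as activating the formulation, so the figure stands. Assigning it specifically to doxorubicin release would require irradiated liposomes containing only the dye. Annexin V/PI will show whether the MTT decline reflects death as well as reduced growth or metabolism.

The number to quote is 40 percentage points: "At 4 µg/mL doxorubicin, irradiation reduced MTT viability from 60% to 20%, an additional loss of 40 percentage points (a 67% reduction relative to unirradiated liposomes)." The uncertainty should come from the paired differences in the three experiments.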